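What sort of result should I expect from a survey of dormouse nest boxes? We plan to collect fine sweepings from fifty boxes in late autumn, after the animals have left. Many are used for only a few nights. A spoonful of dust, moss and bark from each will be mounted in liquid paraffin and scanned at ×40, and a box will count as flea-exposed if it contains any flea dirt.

Best answer. I can't give you a percentage, but look at the ratio of target to background. You will have very little of one and a great deal of the other. Under those conditions an observer can miss what is there, probably because a tiny solid fragment stands out much less than the stain it would leave if dissolved.

A briefly occupied box might hold only a few flea droppings among countless brown plant crumbs. I would therefore suspect too low a count, particularly in those boxes, which could exaggerate a link between fleas and long occupancy. The evidence comes from dog brushings, where wet paper turns up more light positives than microscopy. Nest material may behave differently, as bark can leach colour and weathered dirt may dissolve poorly.

Check with paired tests. Halve each spoonful dry and scan one half as planned. Scatter the rest thinly on white blotting paper, add three drops of water, and after ten minutes' drying tap it clean and look for reddish halos. Include unused nest material, both alone and with a speck or two of known flea dirt. Only the spiked material should give halos. If that holds, score a box as exposed when either half is positive.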